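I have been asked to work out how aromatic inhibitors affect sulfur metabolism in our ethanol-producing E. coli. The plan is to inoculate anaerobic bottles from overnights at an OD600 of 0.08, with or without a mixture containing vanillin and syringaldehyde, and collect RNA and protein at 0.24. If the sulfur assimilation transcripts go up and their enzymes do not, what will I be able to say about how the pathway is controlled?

I could say very little. Threefold growth leaves a third of my biomass dating from the overnights, and most proteins far outlast their messages. Untreated cells express these genes more strongly than treated cells in stationary phase, so my control will most likely start with the enzymes already made, hiding a difference.

I need to measure those enzymes in both inocula and harvest again above OD 0.4, past fivefold growth. Overall agreement improves by then, although sulfur genes still show mismatches. I will add both measurements before claiming any post-transcriptional control.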